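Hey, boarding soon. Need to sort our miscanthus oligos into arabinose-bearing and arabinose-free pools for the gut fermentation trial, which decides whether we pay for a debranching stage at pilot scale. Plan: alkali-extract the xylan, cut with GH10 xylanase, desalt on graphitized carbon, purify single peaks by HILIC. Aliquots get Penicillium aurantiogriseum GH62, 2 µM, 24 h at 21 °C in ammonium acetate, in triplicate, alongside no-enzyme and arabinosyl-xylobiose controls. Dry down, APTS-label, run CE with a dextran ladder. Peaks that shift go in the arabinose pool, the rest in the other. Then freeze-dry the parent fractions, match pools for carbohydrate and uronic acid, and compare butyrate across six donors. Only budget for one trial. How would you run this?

The sorting assumes that a peak which doesn't shift has no arabinose, so I want to know how else a peak could stay put. Too little enzyme seems unlikely. With substrate at roughly 0.1 to 1 mM, each enzyme molecule needs only 50 to 500 turnovers in 24 hours, which is undemanding even at 21 °C. Ammonium acetate is largely removed by drying, and CE should resolve the loss of one sugar from a short oligo. Your controls check all three points.

For some structures, though, the rate will be close to zero. GH62 removes terminal arabinose from singly substituted xylose. Grass xylans, including miscanthus, also carry arabinose capped by a further xylose, and some backbone residues may carry two arabinoses. I would expect both to resist the enzyme. Alkali removes ferulate esters but leaves these glycosidic bonds intact, and the arabinosyl-xylobiose control only demonstrates cleavage of the easy structure.

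Could the resistant material be enough to matter? GH10 reduces much of the bare backbone to xylose and xylobiose, which graphitized carbon retains poorly, while decorated stretches survive as longer oligos. A side chain on only a few percent of backbone residues, carried in fragments of four or five sugars, could account for roughly a tenth of the digest and more of the supposedly arabinose-free pool. Matching carbohydrate and uronic acid wouldn't reveal that. Both pools would then contain branched material, potentially shrinking the butyrate difference and wrongly arguing against debranching.

I would make one change before pooling: hydrolyse a small aliquot of each purified fraction with trifluoroacetic acid, run the monosaccharides against arabinose and xylose standards, and assign pools by measured arabinose. Your APTS and CE setup should serve for this. Any fraction with about one arabinose or more per molecule goes in the arabinose pool, whether or not it shifted. I'm confident the misclassification risk is real, though less sure of its size in your material.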